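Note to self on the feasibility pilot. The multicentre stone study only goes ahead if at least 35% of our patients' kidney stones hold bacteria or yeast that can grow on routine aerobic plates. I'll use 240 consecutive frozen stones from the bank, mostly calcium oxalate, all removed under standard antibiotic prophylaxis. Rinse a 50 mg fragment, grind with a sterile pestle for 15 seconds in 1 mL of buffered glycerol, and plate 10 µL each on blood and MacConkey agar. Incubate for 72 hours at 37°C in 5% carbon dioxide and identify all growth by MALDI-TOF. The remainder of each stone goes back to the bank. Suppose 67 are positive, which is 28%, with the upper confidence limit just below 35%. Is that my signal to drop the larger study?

Your interval covers sampling error, so the question is whether a negative plate means a stone without culturable organisms. You would need 84 positives to reach 35%, which is only 17 more, or about one in ten of your 173 negatives.

Prophylaxis could suppress growth, but the larger study's patients will receive it too. Consecutive sampling makes the calcium oxalate majority representative. Anaerobes fall outside your criterion, and 72 hours on blood agar is enough for the usual urinary bacteria and Candida. Contamination would raise your figure, so it can't explain a shortfall. Freezing may have cost some viability, though nothing stated tells me how much.

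The extraction worries me more. Prolonged, violent grinding can heat and kill organisms, whereas very brief grinding leaves them sealed in mineral. Fifteen seconds with a pestle, on stones as hard as calcium oxalate, probably sits on the brief side, and you have just rinsed off the accessible surface organisms. The inoculum leans the same way. A very large one can carry over antibiotic and debris, but yours is 1% of the suspension per plate, equivalent to 0.5 mg of stone. Even with perfect release, one colony across both plates corresponds to 1,000 colony-forming units per gram, and a fragment holding 50 would read negative about 37% of the time. Your criterion has no minimum load, so those misses count. I can't tell how many such stones you have, but it would take few to change the decision, and the remainders are still in the bank.

So no, don't drop the study on this result. Retest the negatives by grinding a new fragment to a fine powder in short, cooled bursts and spreading the whole suspension over several plates, with processing blanks alongside so that contamination can't supply the extra positives. Apply your 35% rule to the combined result. I'm confident that 28% is an unsafe basis for stopping, though the true figure may still fall short.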